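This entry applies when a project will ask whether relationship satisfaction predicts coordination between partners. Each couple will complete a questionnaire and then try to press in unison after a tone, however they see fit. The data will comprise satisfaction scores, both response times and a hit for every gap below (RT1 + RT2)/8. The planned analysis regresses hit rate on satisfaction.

1. Examine pilot response times and raw gaps before adopting that outcome. Flat-out reacting often earns hits and delay expands the window, so an association with satisfaction could reflect pace.
2. Count racers and their hits locally, because results are not uniform between labs.
3. Where racing is common and successful, try a window that tightens smoothly with speed. Announce that fast presses make things harder, but conceal the calculation.
4. Pilot any change, since improvement isn't assured.
5. Interpret the regression only alongside times and gaps, because hits alone cannot show coordination.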